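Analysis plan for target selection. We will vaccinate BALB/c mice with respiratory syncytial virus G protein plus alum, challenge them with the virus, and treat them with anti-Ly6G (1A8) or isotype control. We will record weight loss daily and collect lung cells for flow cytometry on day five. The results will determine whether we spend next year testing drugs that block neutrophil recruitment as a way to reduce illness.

The funding decision requires knowing which cell matters, because 1A8 also lowers lung eosinophils in this model. Many of them stain for Ly6G, so we will count them without it, as CD11b-positive, Siglec-F-positive, CD11c-low cells with high side scatter. We will add anti-CCR3 and its own isotype, verifying that it spares neutrophils and removes eosinophils at least as thoroughly as 1A8. If both antibodies reduce weight loss, we will first try 1A8 against isotype in eosinophil-deficient mice. If only 1A8 does, we will proceed with the neutrophil drugs.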